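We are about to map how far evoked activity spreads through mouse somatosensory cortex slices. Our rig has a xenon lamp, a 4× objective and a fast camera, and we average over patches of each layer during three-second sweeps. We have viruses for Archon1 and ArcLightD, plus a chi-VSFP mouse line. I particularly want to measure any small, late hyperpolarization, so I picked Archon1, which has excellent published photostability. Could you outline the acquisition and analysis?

That photostability describes laser-lit single cells and does not predict drift in lamp-lit tissue. Archon1 may give your dimmest, fastest-fading recordings. Allow for several percent per sweep, roughly twice ArcLightD's loss and several times chi-VSFP's. Even if its responses are largest, drift can exceed them and mimic hyperpolarization. The evidence is thin, and fading autofluorescence is only a suspected cause, so pilot all three.

1. In every field, record unstimulated sweeps with matching illumination and duration.
2. Before filtering, calculate percentage loss as 100 × (F_start − F_end) / F_start. Report resting brightness and absolute loss too.
3. Image unlabeled slices through each filter set to estimate background brightness and fading.
4. Subtract the unstimulated trace from the stimulated trace, then divide by resting fluorescence. If you subtract a fitted exponential instead, exclude the response tails, which last hundreds of milliseconds and longer with ArcLightD.
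5. Apply the same correction to an independent unstimulated sweep. Trust a late hyperpolarization only if it clearly exceeds the residual.

Then choose, judging drift and response size separately.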